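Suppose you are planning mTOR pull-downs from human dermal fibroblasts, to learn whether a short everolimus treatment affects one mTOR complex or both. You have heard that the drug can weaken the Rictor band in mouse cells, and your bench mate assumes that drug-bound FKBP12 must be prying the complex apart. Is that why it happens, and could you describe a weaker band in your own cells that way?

Your bench mate is surer of the reason than anyone should be. In starved, refed 3T3 cells lysed in digitonin, two hours of everolimus does reduce both Rictor and Raptor in mTOR pull-downs, while AKT S473 stays phosphorylated. Lost kinase activity alone cannot explain this, because sapanisertib suppresses phospho-AKT without changing recovery.

FKBP12 might disrupt the complexes, or they might remain whole in the cell and become harder to recover after lysis. Notice also that the AKT inhibitor AZD5363 lowers Rictor recovery without recruiting FKBP12.

For your human cells the drop is not established, and your question turns on it. Run about four matched pairs of drug and vehicle, since one Western can miss a small change. Divide each partner by the mTOR precipitated in its lane, then divide the drug ratio by the vehicle ratio. Read signaling from phospho-S6 and phospho-AKT S473 in the inputs.

If Rictor holds across the pairs, report no detectable change in its recovery. If it falls, write "reduced recoverable association" and leave FKBP12 out of the conclusion.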